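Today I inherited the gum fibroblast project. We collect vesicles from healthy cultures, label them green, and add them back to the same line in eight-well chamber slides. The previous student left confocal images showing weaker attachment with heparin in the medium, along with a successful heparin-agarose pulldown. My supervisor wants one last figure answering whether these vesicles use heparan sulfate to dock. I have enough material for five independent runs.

My instinct is to remove heparan sulfate (HS) and watch the signal drop, but I cannot assume that direction. Heparin is more heavily sulfated and less selective, and it might aggregate my particles. Native HS could be keeping them away. In a fibroblast pairing like mine, digesting either surface can give two to two and a half times the binding.

That makes detector gain my biggest decision. If I optimize on mock wells, digested wells may saturate. I will use a digested pilot and check for a linear response between 0.1 and 5 times mock before spending the five runs.

For the cell side, I will start with 1.2 milliunits/mL heparinase I and 0.6 milliunits/mL heparinase III, for one hour at 37°C. I need mock and chondroitinase ABC chambers too. Immunostaining will guide the dose, and loss of a known HS-dependent ligand will show that digestion worked functionally.

For the vesicle side, I will halve both concentrations and digest overnight at room temperature. Mock and digested samples both go back through size exclusion. Then I will confirm HS loss by ELISA, check for unchanged size and particle brightness, and match counts, since brighter or more numerous particles would mimic better docking.

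Chilled cells get about 5 × 10^10 vesicles/mL for an hour at 4°C before washing, fixing, and imaging. Each run gets a single threshold, and my readout is integrated fluorescence divided by nuclei. I will plot exp(mean(ln(treated/mock))) and t-test the five log ratios against zero.

If binding falls, HS probably helps docking. If it climbs, I will describe a barrier, screen immobilized matrix proteins, and try removing the hits from cells. The barrier evidence rests on one line and other groups' findings vary, so my own digestion has to decide. The legend will say attachment, because cold binding does not measure uptake.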